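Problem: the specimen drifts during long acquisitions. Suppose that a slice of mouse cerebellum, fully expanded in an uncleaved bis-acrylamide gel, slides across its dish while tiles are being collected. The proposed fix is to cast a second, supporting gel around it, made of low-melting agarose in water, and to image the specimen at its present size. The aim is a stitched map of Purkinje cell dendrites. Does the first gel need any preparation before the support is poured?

No preparation is needed beyond draining the dish.

Casting a second gel calls for an extra step when new acrylamide networks are polymerized inside an old one on the way to further expansion. The old bis-acrylamide gel carries unreacted vinyl groups that can join the new polymerization. In mouse brain processed that way, an ammonium persulfate and TEMED quench between castings gives better fidelity, according to experience in the lab rather than any quantified test.

Here the support is agarose, and the specimen is already at its imaging size. Agarose sets by cooling, without radicals or monomer, so the vinyl groups have nothing to join. No further swelling follows, so there is also nothing to gain from loosening the gel or the tissue in it. Whichever way the quench produces its benefit, it has no role in this mount. The drift comes from a slippery gel resting on a film of water, and ordinary mounting deals with that.

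1. Melt low-melting agarose at about 2% in the same pure water that the specimen is kept in.
2. Let it cool until it is just warm and still pours freely.
3. Place the specimen in a glass-bottomed dish, with the tissue side facing the objective.
4. Draw off the free water and wick the edges so that the gel lies flat on the glass.
5. Pipette agarose around the sides, forming a collar that reaches the wall of the dish and overlaps the upper edge of the specimen.
6. Leave the dish still until the agarose is firm.
7. Cover the mount with water, and let it reach the temperature of the microscope stage.

Pour the agarose directly around the untreated gel, and restart the tile scan with the usual settings once it has set.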